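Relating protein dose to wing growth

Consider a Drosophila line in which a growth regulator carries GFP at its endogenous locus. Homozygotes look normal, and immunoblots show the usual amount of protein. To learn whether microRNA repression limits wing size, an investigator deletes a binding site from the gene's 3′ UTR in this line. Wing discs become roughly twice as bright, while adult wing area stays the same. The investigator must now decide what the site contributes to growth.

That decision requires an identical deletion, made independently in untagged flies. GFP can reduce a protein's activity while leaving its abundance and the animal's appearance normal, so a surplus of fusion protein may be too weak to alter growth. Use tagged discs to quantify expression and untagged wings to judge the phenotype, comparing each mutant with its own parent. Measure tagged wings alongside. Similar mRNA changes with a smaller wing effect in tagged flies implicate the tag. How often this happens is unknown, so check each fusion.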